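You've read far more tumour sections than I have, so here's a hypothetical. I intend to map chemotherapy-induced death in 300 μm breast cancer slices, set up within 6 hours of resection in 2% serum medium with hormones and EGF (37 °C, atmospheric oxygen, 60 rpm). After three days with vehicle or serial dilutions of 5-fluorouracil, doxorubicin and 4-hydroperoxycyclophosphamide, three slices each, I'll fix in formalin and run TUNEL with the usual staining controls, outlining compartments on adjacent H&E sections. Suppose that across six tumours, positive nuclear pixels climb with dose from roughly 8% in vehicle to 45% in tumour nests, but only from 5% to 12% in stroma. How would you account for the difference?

Let's start with what TUNEL sees, which is free DNA 3′ ends, whatever produced them. Cutting and three days of culture can kill cells, so could we be looking at slice deterioration? If the drugs did nothing, we would stay near the vehicle values of 8% and 5% at every dose. That background is too low to mask a response and cannot explain a dose-dependent climb to 45%.

Next we ask whether doxorubicin could give signal without death. It causes topoisomerase II breaks and fluoresces in nuclei. Those breaks are generally sparse beside apoptotic fragmentation, though, and its mainly orange-red emission is irrelevant to chromogenic TUNEL and largely separable from fluorescein. It is unlikely to supply a 37-point rise, and we can confirm pyknosis and fragmentation on the adjacent H&E.

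Could stroma look spared just because it has fewer nuclei? With positive pixels expressed against nuclear pixels within each compartment, cellularity largely cancels. Nuclear shrinkage means the percentages aren't exact cell counts, but it would hardly turn equal responses into rises of 37 and 7 points.

So we most likely have preferential killing of carcinoma cells, with about five times the increase in labelling seen in stroma. Thymidylate depletion, topoisomerase II poisoning and DNA crosslinking all hurt replicating cells most. Carcinoma cells can keep cycling in this medium and are often closer to their apoptotic threshold, whereas stromal fibroblasts are mostly quiescent and tend to arrest or senesce when damaged. We can report less stromal death at three days, although that doesn't mean the stroma is undamaged.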